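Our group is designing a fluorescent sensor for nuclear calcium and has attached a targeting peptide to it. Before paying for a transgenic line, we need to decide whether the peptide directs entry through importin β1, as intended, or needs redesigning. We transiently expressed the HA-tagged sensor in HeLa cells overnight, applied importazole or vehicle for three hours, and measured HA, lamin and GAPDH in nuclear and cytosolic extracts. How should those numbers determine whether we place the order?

The decision needs a quantity that responds to location and is unaffected by amount. Let A be the amount of sensor and p its nuclear proportion. With fixed detection factors u and v, the measurements are:

N = nuclear HA / lamin = uAp

C = cytosolic HA / GAPDH = vA(1 − p).

Suppose treatment changes p to q and multiplies A by s. Then:

N_drug / N_vehicle = s × q/p

C_drug / C_vehicle = s × (1 − q)/(1 − p).

Reading either band alone assumes that s is one. Yet importazole can reduce the level of a transiently expressed protein in three hours. The nuclear band could then fade with no change in location, approving the wrong peptide. Alternatively, s could outweigh the gain in cytosolic proportion, so that band fades too and a good peptide is rejected.

Dividing the first ratio by the second removes s:

R = [q/(1 − q)] / [p/(1 − p)].

R falls below one precisely when the nuclear proportion falls. To use this result, take the following steps.

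1. Express a non-nuclear HA protein from the sensor's promoter in parallel, and give both constructs drug and vehicle.
2. Check both extracts for cross-contamination using lamin and GAPDH.
3. Estimate s from the control's cytosolic ratio. Use its nuclear band as the background level, near which R becomes unreliable.
4. Calculate R = (N_drug/N_vehicle)/(C_drug/C_vehicle) separately for at least three independent transfections.
5. Measure s directly in whole lysates of each construct. Evidence for the decline is narrow, other labs' results vary, and the control may not behave like the sensor. If s is very low, examine viability and ease the treatment.

The data favour ordering when nuclear loss exceeds the general decline, R is repeatedly below one, and the control has no comparable nuclear loss. Given the expense, confirm importin β1 binding by co-immunoprecipitation and image a poorly binding peptide mutant first.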